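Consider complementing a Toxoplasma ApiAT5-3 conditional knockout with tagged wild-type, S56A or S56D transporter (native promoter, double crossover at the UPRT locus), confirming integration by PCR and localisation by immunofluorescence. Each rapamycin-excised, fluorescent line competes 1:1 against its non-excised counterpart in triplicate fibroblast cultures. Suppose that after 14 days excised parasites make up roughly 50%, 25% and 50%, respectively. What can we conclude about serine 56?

I start with what each competition compares. Excised parasites depend on the added transporter, while their competitors also retain the endogenous copy. The wild-type complement holding at 50% tells me that the tagged copy is sufficient, and that excision and fluorescence carry little cost. Each pair also shares its UPRT disruption and clonal background.

Could S56A simply make less transporter? PCR and localisation don't establish equal abundance. However, all three constructs use the native promoter and the same integration site, which removes the main sources of expression differences. S56A would need a shortfall large enough to limit growth despite correct localisation, while the other two remained sufficient. I think an accidental difference of that size is unlikely. The substitution could affect protein turnover, which a quantitative blot would help assess, but that would still be an effect of residue 56.

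As for the size of the defect, going from 1:1 to 1:3 over 14 days means a relative loss of about 8% per day, or roughly 2 to 3% per division. That is a modest disadvantage.

I conclude that serine 56 is not essential, but contributes to full fitness in fibroblasts. Alanine gives incomplete rescue, whereas the phosphomimetic aspartate rescues as well as wild type, supporting the idea that phosphorylation, or negative charge, at this position helps the transporter function. Reversible switching appears unnecessary under these conditions. Whether phosphorylation changes the transport rate itself would require uptake measurements.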